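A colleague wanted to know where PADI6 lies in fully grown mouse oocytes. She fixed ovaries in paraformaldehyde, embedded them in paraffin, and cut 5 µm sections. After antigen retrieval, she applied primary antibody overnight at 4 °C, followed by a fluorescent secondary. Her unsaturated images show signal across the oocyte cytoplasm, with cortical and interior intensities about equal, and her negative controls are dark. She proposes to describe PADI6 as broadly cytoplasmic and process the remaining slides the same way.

Her procedure and her reading are both sound. Overnight incubation with a PADI6 antibody is a concern when oocytes are fixed in paraformaldehyde and stained intact. In those preparations, a long incubation or a night spent waiting in buffer can generate a spurious cortical ring, and the remedy is a prompt one-hour stain at room temperature. Laboratories disagree on how consistently this happens, so anyone using whole mounts should check immediate against delayed staining.

Her oocytes, however, were embedded and sectioned before they met the antibody. They did not spend the night as intact cells in solution, and the cut surface exposes center and cortex alike. Sections are in fact the reference against which a doubtful whole-mount pattern is judged. She has no reason to shorten an incubation that works.

She should stain the remaining slides as planned, keeping the negative controls and acquisition settings constant. She should measure sections passing near each oocyte's center, omit the nucleus, and summarize the values by animal. The description of PADI6 as broadly cytoplasmic can stand.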